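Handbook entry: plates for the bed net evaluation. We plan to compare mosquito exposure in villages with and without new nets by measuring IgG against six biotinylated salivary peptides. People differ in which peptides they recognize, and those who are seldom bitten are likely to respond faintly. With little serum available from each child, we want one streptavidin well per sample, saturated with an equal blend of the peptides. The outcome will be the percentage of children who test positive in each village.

1. Rank the peptides in individual wells and blend only the strongest. At a fixed total, a blend usually yields less signal than a serum's best peptide, so using all six could make bitten children look unexposed.
2. Coat equimolar amounts adding up to 25 pmol per well, a workable load on streptavidin.
3. Test the blend and all six individual peptides on about 15 positive sera, plus unexposed controls, using the same detection reagents. Blends perform well in some labs and poorly in others, so this comparison is the essential step. Include faint responders and sera recognizing just one peptide, since strong sera can lose signal and still pass.
4. Calculate each format's cutoff from the controls at equal specificity. The blend may need a higher threshold.
5. Count the positives that the blend misses. Admit a moderate peptide only for a net gain, because it reduces every other peptide's share.
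6. If faint responders are lost, retry with fewer or stronger peptides. Use individual wells for the village samples until a blend keeps those responders in both this panel and a fresh one.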